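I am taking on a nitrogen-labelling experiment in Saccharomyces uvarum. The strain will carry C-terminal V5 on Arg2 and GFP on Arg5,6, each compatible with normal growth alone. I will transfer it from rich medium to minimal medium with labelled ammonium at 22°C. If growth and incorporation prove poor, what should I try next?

I notice two modifications within one presumed enzyme assembly. Mild obstructions can stay hidden until they are combined or demand rises. Fission yeast with tagged motors can likewise grow well yet build faulty meiotic spindles. Here the demand comes when arginine is withdrawn, and I might wrongly blame ammonium uptake.

In S. cerevisiae, C-terminal tags on these two proteins can together cause arginine auxotrophy, probably through a weakened assembly, although processing should leave Arg2's known partner untagged. Even one deletion can change which pair fails, so in another species I can only suspect it. I would spot washed untagged, single-tagged and double-tagged cells on minimal plates with and without 1 mM arginine. If only the double requires arginine, I will label the single-tagged strains separately.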